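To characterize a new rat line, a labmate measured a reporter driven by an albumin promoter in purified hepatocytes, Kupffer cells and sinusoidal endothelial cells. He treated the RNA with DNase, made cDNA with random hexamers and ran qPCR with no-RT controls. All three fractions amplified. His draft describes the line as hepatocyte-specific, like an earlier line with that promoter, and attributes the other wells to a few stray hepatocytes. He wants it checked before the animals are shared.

Find out which RNA strand is present in each fraction of this particular line. Hexamers copy sense and antisense alike, so his assay cannot tell reporter message from RNA running the other way. Antisense RNA survives DNase, leaves no-RT wells blank and can be present in perfectly pure cells.

The earlier line offers no guarantee, and a functional test would not locate the RNA either. Two mouse lines sharing an insulin promoter illustrate the problem. By ordinary qPCR, thymic Ova is limited to mature medullary epithelial cells in RIP-OVAhi, but extends to dendritic cells and other antigen-presenting subsets in RIP-mOVA. Antisense transcription is a credible explanation there, though it is not proven and may not apply to these rats.

I recommend the following revisions.

1. Divide the remaining RNA among three reverse transcriptions. Add the reverse primer to read sense, the forward primer to read antisense, and enzyme without primer to read self-priming. Change to tagged primers if the last gives appreciable signal.
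2. Cover all relevant liver populations, including stellate cells, with equivalent nontransgenic fractions as negatives.
3. Convert Ct values to copies with standard curves and subtract background. Give the sense count and sense/(sense + antisense) for every fraction. Validate strand discrimination with RNA of known orientation.
4. Test the carryover claim. Compute 2^(−ΔΔCt) for both the reporter and a hepatocyte marker, using a reference gene and hepatocytes as the calibrator. Stray cells should contribute roughly matching proportions of each, so a large reporter excess points elsewhere.
5. Hybridize liver sections with a probe that detects sense reporter RNA, and co-stain for cell identity.

If sense RNA is confined to hepatocytes, his description can stand. If Kupffer cells contain it too, they may make the reporter themselves, and later users cannot assume that reporter protein in them was taken up. Until then, the draft should call the specificity unresolved.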